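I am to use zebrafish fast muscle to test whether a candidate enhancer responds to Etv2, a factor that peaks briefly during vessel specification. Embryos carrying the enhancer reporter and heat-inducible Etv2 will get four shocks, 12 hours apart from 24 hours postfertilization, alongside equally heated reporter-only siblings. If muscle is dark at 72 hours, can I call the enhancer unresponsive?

Heat damage is the obvious worry, but the heated siblings would reveal it. What bothers me more is resting a negative on one forceful setting, since responses often climb and then collapse as stimulation grows. Vessels on chips behave that way: too much tumour-conditioned medium spoils their perfusion, probably by overstimulation. My excess would be the later shocks, and I could discard a real enhancer.

Reinducing this short-acting factor can abolish even a direct target's reporter, possibly through death or loss of identity. Ectopic kdrl:GFP is robust after one shock and essentially absent after four, so darkness would settle nothing.

I'll compare one, two and four shocks, each 30 minutes at 38.5°C, starting at 24 hours and imaging at 72, with kdrl:GFP as the positive control. If I retest in cultured human cells, which can convert under sustained ETV2, I'll add several continuous days, with and without withdrawal.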